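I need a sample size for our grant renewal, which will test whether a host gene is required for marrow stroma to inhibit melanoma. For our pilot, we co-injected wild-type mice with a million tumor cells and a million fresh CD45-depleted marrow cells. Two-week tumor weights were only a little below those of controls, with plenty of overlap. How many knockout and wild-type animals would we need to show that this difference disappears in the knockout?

A power calculation from this pilot could commit far too many mice to a needlessly weak effect. Stromal suppression can be slight at equal cell numbers and gone at twice that dose, yet clear at one per ten tumor cells. Keep your million tumor cells and compare 10⁵ stromal cells with none and with your present dose, weighing about twelve tumors per group at two weeks. Not every laboratory sees this pattern, so verify it in a second run. Then power the genotype-by-stroma interaction using the confirmed dose's effect and variance.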